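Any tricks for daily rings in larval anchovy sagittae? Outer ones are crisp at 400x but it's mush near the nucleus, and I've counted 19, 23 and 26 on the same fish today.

Go to 1000x with oil immersion. Early anchovy increments can be a micron wide or less, so 400x often blurs them. Set up Köhler illumination, add a green filter, close the condenser diaphragm slightly and focus slowly through the core.

If it's still mush, the otolith is probably too thick. Mount it in thermoplastic cement and polish on 1 then 0.3 µm film, checking every few strokes. Practice on a spare, since the core disappears quickly.

Photograph a focus series, pick a landmark ring and count the inner and outer parts separately, ignoring faint subdaily lines that merge as you refocus. Recount blind tomorrow. If reads still differ by over 10%, estimate the inner zone from clear otoliths of smaller larvae and flag it, or drop that fish.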